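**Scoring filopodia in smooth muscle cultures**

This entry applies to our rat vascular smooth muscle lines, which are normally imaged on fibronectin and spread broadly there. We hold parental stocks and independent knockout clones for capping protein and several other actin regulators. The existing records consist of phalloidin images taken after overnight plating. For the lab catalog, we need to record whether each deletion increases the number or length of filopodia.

Do not enter a negative from the existing images alone. Strong adhesion can conceal filopodia in fibroblasts lacking capping protein. Whether this holds for smooth muscle or other regulators is unsettled, and the following steps let you check.

1. **Vary the surface.** Use untreated glass, poly-L-lysine (start with 0.01% for 30 minutes, then rinse with water) and fibronectin (20 µg/mL, one hour). This step matters most, because the first two can expose filopodia that the third suppresses.
2. **Give each surface a control.** Plate well-separated parental cells and two or more clones per gene. Coatings alter normal cells too, and a single clone may be atypical.
3. **Standardize serum and timing.** Sample provisional times of 3, 6 and 18 hours, then choose the soonest with all lines attached and parental spread area steady. Deposited matrix can gradually erase the contrast between surfaces.
4. **Fix with care.** Run prewarmed 4% paraformaldehyde down the well wall and leave it for 20 minutes. Rough handling removes the weakly attached cells you most need.
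5. **Stain with phalloidin and acquire confocal stacks.** Projections capture filopodia that lift off the glass. Watch for clipped pixels, as mutants may hold several times the usual filamentous actin.
6. **Calculate a difference for each surface.** Score number per cell and length from edge to tip, and take knockout minus parent. Comparing these differences shows whether the deletion's effect depends on the substrate.
7. **Inspect vinculin staining.** Oversized adhesions and crowded stress fibers in a cell with few filopodia are a warning of masking.
8. **Take time-lapse recordings on the weak surfaces.** Filopodia push outward, whereas retraction fibers are left by a withdrawing edge, and fixed images can confuse the two.
9. **List the substrate in every catalog entry.** A finding on one coating may not hold on another.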